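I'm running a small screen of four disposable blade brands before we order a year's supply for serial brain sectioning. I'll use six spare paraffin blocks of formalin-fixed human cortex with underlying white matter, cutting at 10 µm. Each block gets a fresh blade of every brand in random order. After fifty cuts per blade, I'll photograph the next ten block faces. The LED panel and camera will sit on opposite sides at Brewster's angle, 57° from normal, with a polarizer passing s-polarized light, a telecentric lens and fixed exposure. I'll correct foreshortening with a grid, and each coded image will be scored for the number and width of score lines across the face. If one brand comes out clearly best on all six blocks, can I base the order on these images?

My first question is whether the camera will see blade marks or just tissue. Brewster's angle suppresses the reflection of p-polarized light, but you are passing s-polarized light with the camera in the specular direction. You will therefore get a strong surface reflection, against which grooves should stand out, while the polarizer reduces diffuse light from the grey and white matter beneath. Foreshortening is corrected, and any softness of focus from the oblique view applies to every brand.

Could a blade be blamed for its predecessor's marks? Fifty cuts at 10 µm remove 500 µm, far more than the depth of ordinary score lines. A hard inclusion could nick one blade unfairly, but fresh blades and random order keep that from consistently favouring a brand. Fixed exposure and coded images deal with scoring bias.

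Six blocks sounds few, and the ten photographs per blade are not independent replicates. Still, you have six separate blades of each brand, compared within blocks. If the four brands were equivalent, the chance of any one coming first on all six would be 4 × (1/4)^6, or about one in a thousand.

That leaves whether the block face tells you about the sections. The same edge creates the face and the adjoining section surface in one stroke, so a nick that scores one also marks the other. Your images measure that defect directly, without the damage that flotation and mounting can add. They won't measure compression or very long blade life, but nothing you describe suggests that the cleanest edge would be worse in those respects, and you are testing on the relevant tissue, at your chosen thickness, after some wear.

So yes, if one brand is clearly best on all six blocks, order it. I am confident that this design would identify the blade that scores your tissue least, and I would run it as planned.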